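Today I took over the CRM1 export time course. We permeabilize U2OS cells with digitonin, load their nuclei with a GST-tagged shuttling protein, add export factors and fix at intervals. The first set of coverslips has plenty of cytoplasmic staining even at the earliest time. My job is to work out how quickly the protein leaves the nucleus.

Cargo sticks to cytoplasmic remnants in permeabilized cells, where it can pass for exported protein. Washing may not remove it, so I will put 0.01% Triton X-100 in both the loading and export mixes. This can block slightly better than 1% BSA without opening nuclei to antibodies. Support is limited, so I will compare backgrounds myself and confirm that nuclei retain cargo without export factors and exclude anti-PARP when stained without detergent, using 0.25% Triton as my positive control. Then I will follow nuclear cargo intensity divided by DNA stain intensity.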